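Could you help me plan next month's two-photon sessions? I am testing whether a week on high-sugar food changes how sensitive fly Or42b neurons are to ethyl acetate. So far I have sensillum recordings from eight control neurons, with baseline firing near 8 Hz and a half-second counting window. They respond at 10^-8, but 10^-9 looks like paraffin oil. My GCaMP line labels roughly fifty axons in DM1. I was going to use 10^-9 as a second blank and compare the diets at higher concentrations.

Make 10^-9 a test stimulus and keep oil as your blank. DM1 combines fifty axons on every puff, so it can show a response that eight separate neurons miss even when averaged. If you subtract that response as background, you will distort the bottom of your curve.

First, calculate the confidence interval for odor minus oil at 10^-9. Its upper end tells you how large a response you could have missed. Extend your dose curve downward to choose a plausible increase, Δr, within that bound.

Second, measure the standard deviation of firing rate across trials, σ. A Poisson approximation from your baseline and window gives √(8/0.5) = 4 Hz.

Third, calculate detectability, d′ = Δr√N/σ, with N as the axon count. Assuming Δr is 1.5 Hz, you get about 0.4 for one neuron and 2.7 for fifty. Correlated firing and microscope noise will cost you some of that. Still, with clear spiking just one dilution higher, I would predict a small, detectable signal.

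Fourth, image from 10^-11 upward with oil trials interleaved. Draw one region around all the labeled DM1 terminals and average ΔF/F over repeats in each fly. The wide range matters because the evidence rests on one odor-receptor pair, pooling is only the likely explanation, and nominal dilutions differ between rigs.

Fifth, verify that the weakest response exceeds oil and grows with concentration. If you can, look for it in DM1 projection neurons too.

Finally, collect spike dose-response curves on both diets. Terminal calcium can rise with unchanged firing, or stay level when firing falls, so imaging alone cannot establish or exclude a sensitivity change. Matching shifts would support one. If the measures diverge, investigate GABA-mediated presynaptic inhibition, synapse number and calcium regulation in the terminals before deciding that imaging caught an antennal change the electrode missed.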